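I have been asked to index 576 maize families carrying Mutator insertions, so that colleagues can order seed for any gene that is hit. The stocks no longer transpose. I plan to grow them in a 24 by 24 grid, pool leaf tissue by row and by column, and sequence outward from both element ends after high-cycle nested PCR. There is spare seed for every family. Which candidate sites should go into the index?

The natural first move is to demand both junctions and about as many reads as a heterozygote ought to give. That would throw away too much. In these libraries most sites favor one end more than tenfold, and about a quarter show only one end, even with deep sequencing. Different insertions also span a several-hundredfold range in counts, far beyond what genotype explains. If this comes from small differences in amplification efficiency compounding over the cycles, a faint site need not be a doubtful one.

The same insertion is much steadier, usually agreeing within twofold when it appears in both its pools. I can build a workable rule on that recurrence, without assuming that it beats a strict filter for accuracy.

1. I will take row and column tissue from leaves on opposite sides of each plant. I expect those to be separate cell lineages, which should confine a somatic insertion to one pool.
2. I will shift reverse-read starts eight bases left to allow for the nine-base target-site duplication, sum the two ends, and divide by each pool's total reads.
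3. I will call a site found in exactly one row and one column as germinal in that family, whichever end supplies the reads and however weak it is. I won't demand twofold agreement, since tenfold differences occur.
4. I will set aside sites seen only in rows or only in columns as suspected somatic events. Sites in several rows and several columns will need genotyping before I assign them.
5. I will count the one-ended or weak calls and test about 20 by locus-specific PCR, beside about 20 strong, two-ended ones. Many insertions segregate, so each test needs several siblings.

If the two groups confirm about equally often, both go into the index. Otherwise I will raise the minimum read count or list the weaker calls only after individual confirmation.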